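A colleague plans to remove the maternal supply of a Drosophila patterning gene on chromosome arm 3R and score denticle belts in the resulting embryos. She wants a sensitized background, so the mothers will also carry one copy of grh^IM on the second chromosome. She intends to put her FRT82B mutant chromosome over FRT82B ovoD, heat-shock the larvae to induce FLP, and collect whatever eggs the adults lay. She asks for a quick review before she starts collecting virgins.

The plan is sound. Seeing grh and ovoD in one fly deserves a moment's thought, because the common 2R FRT ovoD chromosome kills zygotes that carry it over a grh allele. Anyone making germline clones of grh itself therefore works over FRT42D GFP and sorts the embryos manually.

Her ovoD, however, is on the third chromosome. Insertions on other chromosomes are not lethal with grh alleles, and the troublesome 2R chromosome appears nowhere in her scheme. Whatever is wrong with that chromosome has no bearing on her females.

She can proceed as follows:

1. Cross balanced virgins carrying grh^IM and the FRT82B mutation to males carrying X-linked hs-FLP and balanced FRT82B ovoD.
2. Heat-shock the larvae at 37 °C for one to two hours on each of two successive days.
3. Collect virgin daughters lacking all balancers. These carry hs-FLP, one grh^IM copy, and the mutation over ovoD.
4. Keep some females of the same genotype from an unshocked vial to confirm that they are sterile.
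5. Mate the shocked females to wild-type males for maternal loss alone, or to males heterozygous for the 3R mutation to remove its zygotic function from half the embryos as well.
6. Collect the eggs, let them develop, and prepare cuticles. Compare them with clones made without grh^IM to see what the background contributes.

Germ cells that retain ovoD fail to make eggs, so her collections will already consist of the embryos she wants. Switching to a fluorescent marker would add hours of picking without improving the answer. She should go ahead with FRT82B ovoD as planned.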